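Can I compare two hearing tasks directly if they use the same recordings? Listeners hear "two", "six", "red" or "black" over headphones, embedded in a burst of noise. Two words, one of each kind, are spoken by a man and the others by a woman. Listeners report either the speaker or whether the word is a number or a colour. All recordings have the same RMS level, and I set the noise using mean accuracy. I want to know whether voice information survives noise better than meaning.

Not until the recordings are equally audible in that noise. Equal RMS levels can leave one voice more heavily masked. Hearing nothing then points to that speaker, raising voice scores while giving no help with number versus colour. Run a word-present/word-absent pilot with half the trials containing only noise. At intermediate noise levels, compute each listener's d′ for each recording as z(hit rate) − z(false-alarm rate). Adjust the recordings' levels separately, retest until detection is similar, and keep those levels for both tasks. Mean accuracy would hide the imbalance.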